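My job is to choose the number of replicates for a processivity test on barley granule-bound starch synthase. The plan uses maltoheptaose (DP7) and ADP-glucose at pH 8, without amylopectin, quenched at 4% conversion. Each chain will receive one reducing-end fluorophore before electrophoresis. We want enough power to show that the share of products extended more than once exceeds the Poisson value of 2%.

Length-dependent detector response is the obvious worry, but one label per chain makes the signal essentially molar.

The null value is shakier, because it treats starting material and product as equally reactive. If the product competes better for the enzyme, second additions become common even when every chain is released. Replication only makes that bias more convincing.

Here the first product is DP8, on which activity is about 2.8 times higher, for no known reason. The distributive expectation is roughly the rate ratio times half the conversion, or 5.6%. We could beat 2% handsomely with no processivity at all. The enzyme does seem to turn processive around DP8, after looking distributive on short chains, but this test on DP7 can't separate the two effects.

I'll spend the tubes differently. First come initial rates from DP3 to DP10 at equal, subsaturating molarity, to build a proper distributive null. Next come pilot time courses on DP8 and maltotriose, at 5 mM with 7.5 mM donor, each compared with that model at matched glucose incorporation. I'll extrapolate the multiple-addition fraction on DP8 to zero conversion, and use the pilot's scatter to choose enough replicates to distinguish that intercept from zero.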